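The inhibitor LDN-193189 is meant to silence one branch of the signal that the growth factor TGF-β sends into cells. Yet a dose that stops a related growth factor only dims this branch, possibly because the inhibited receptor still assists a neighbour. The branch can then look less important than it is.

Microbiologists meet something similar with colicin N, a protein that needs a surface sugar to puncture bacteria. Deleting an enzyme that supplies the sugar's precursor barely reduces the damage, possibly because enough sugar remains. In both cases, a component treated as absent may be only impaired.

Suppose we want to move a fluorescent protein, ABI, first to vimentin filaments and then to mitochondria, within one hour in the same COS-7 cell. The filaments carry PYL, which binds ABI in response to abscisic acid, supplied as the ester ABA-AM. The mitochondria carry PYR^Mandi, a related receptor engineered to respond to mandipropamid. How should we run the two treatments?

This plan needs a modified part to ignore its original trigger, and such parts often keep enough function to answer a strong stimulus. PYR^Mandi corresponds to the inhibited receptor or the depleted sugar. If it answers the first drug, some ABI will reach mitochondria early, blurring the sequence.

It does so weakly at 5 µM ABA-AM, despite competition from PYL, probably because its pocket retains some affinity. Mandipropamid has no detectable effect on PYL. Here the remedy needs no stronger block, just less stimulus. Start with 200 nM ABA-AM, which keeps stray binding below 10% and recruits ABI within ten minutes. Release it with 20 µM of the antagonist PANMe, then add 200 nM mandipropamid, measuring ABI at both structures throughout.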